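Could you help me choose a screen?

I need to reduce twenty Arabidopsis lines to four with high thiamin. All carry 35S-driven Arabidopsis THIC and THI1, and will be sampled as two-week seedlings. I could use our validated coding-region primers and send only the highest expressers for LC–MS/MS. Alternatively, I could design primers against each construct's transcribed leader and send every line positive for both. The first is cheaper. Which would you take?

Consider what each assay lumps together. When a signal has two contributors, a shift in one can disguise a gain in the other. Microbiologists see this on dissolving all the stain in a biofilm well, where an enlarged surface ring hides a response on the bottom.

Your existing primers count native messages along with transgenic ones. If the native share falls as the pathway speeds up, productive lines will rank too low and never reach the spectrometer.

Take the second route. With both transgenes present, free thiamin can exceed ten times normal while both totals stay around wild type. The plant appears to throttle its own copies, including THI1, despite that gene having no riboswitch.

Make sure the leader assays give nothing from wild type. Since expression doesn't guarantee accumulation, pick your four from individual measurements of free thiamin and its mono- and pyrophosphate. Report free thiamin separately from total B1, which is normally about nine-tenths pyrophosphate and changes far less.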